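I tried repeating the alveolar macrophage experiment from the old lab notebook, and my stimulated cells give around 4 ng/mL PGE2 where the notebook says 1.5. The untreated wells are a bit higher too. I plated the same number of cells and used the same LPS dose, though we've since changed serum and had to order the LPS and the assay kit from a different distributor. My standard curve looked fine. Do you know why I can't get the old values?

My best bet is the new LPS or serum, and a two- to threefold shift is common after such changes.

1. LPS potency varies by lot and purity. Match the original strain and grade, then titrate from 1 to 100 ng/mL.
2. Serum can boost responses or carry endotoxin, which would also explain your higher baseline. Compare another low-endotoxin lot.
3. A different kit can read higher despite a good curve. Assay an old frozen supernatant, if available, and a known PGE2 spike. Some kits, though not all, may also detect related macrophage prostanoids, which neither a spike nor indomethacin rules out. If absolute amounts matter, check a few samples by LC-MS/MS.

Cross old and new serum with old and new LPS on one plate, including untreated and cell-free wells. If the old reagents are gone, compare fold induction and confirm that indomethacin blocks it. If both hold up, carry on with your new baseline for relative comparisons.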